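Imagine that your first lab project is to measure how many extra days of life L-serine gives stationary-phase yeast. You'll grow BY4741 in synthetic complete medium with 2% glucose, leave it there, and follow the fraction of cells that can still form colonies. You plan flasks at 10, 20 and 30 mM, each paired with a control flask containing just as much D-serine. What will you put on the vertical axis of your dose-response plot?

A yeast aging specialist would look straight at those concentrations, because every one of them is high enough for D-serine to extend lifespan. You have no flask that shows ordinary aging.

Now, I can see why you'd trust the mirror image. It can't stand in for L-serine as a nutrient. At 10 mM it doesn't even shift the pH of the medium, whereas L-serine partly holds off acidification. Yet the cells live longer, and we don't know why. The gain is similar at all three doses, and smaller than you'd get by restricting glucose. Plot L minus D as the benefit, and you've cut that gain out of every point.

So set up unsupplemented flasks, and begin both series at 5 mM. Down there, only L-serine extends life, which makes it the place to study anything specific to that isomer. Dose at inoculation, run everything in triplicate, and compare mean lifespans with confidence intervals.

Then draw one curve for each isomer. The space between them is the stereospecific advantage, and your vertical axis should read "days gained over untreated cultures."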